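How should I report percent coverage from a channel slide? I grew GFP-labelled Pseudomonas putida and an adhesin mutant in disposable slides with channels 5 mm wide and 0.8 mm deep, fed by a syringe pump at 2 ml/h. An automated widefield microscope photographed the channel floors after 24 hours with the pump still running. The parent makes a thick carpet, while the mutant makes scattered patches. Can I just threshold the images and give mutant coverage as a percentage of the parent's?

That percentage could make a severe attachment defect look mild. Your wall shear stress, 6μQ/(wh²) for viscosity μ, flow Q, width w and depth h, is only about 1 mPa. Cells can simply lie on the floor, and a threshold counts them as coverage. They add relatively little to a carpet but could be much of your mutant's signal.

Flush before measuring. In spare parent channels, raise the flow stepwise until drifting cells vanish and coverage levels off without the carpet tearing. Record that rate in ml/h and its duration, then apply both to every channel, using complete medium at growth temperature. Photograph the same fields before and afterwards, and compare strains on what stays.

Next, return to 2 ml/h and stain with SYTO 9 and propidium iodide to see whether the remaining patches have intact membranes. Call patches that left loosely associated cells.

Evidence on the size of this bias is only qualitative, so let your paired images show it. Report both sets, since fragile biofilm can also wash away.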